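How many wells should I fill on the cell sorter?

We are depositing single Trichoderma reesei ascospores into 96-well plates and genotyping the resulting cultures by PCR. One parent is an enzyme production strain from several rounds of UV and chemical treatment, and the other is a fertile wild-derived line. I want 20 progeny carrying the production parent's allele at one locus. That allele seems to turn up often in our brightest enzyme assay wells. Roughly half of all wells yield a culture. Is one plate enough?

The usual sum is 96 wells, half growing, half carrying the allele, giving 24. The last halving is unverified. Mutagenized parents often carry translocations and harmful mutations, and an allele linked to them can be scarce among survivors. A sorter may deposit spores impartially, but you genotype only those that grow. Your bright wells cannot supply the fraction either, since an allele can be enriched there while uncommon overall.

Sort a pilot and genotype 50–100 cultures, including slow growers and ignoring enzyme signal. Call the carrier fraction p. For about 95% assurance of k carriers, take the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5, then divide by the share of wells that establish.

Supposing p were 0.30, you would need 89 cultures, or 178 wells, so two plates. Repeat the calculation with the lower confidence limit of p for a cautious order, and freeze spare spores. Your locus may turn out to segregate evenly, but only counts from these parents can show that.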